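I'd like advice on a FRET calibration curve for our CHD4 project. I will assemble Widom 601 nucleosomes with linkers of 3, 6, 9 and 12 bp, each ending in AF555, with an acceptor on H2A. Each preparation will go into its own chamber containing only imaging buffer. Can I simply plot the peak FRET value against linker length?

Yes, you can. Relating FRET to DNA position becomes troublesome when CHD4 is acting on these nucleosomes. Its binding can raise the signal without ATP, and an internal AF555 on the entering DNA reduces sliding. Labs differ in what they find, which is why remodelling experiments call for checks on the particular construct.

Your chambers contain no enzyme. Assembly sets each dye's position, and nothing has to pull the labelled DNA anywhere, so differences in FRET reflect the geometry you built. This curve needs no nucleotide controls or sliding assay.

Confirm assembly as you normally would, and image all four preparations with the same buffer and acquisition settings. Select particles with one donor and one acceptor, and apply your standard corrections for background, leakage and detection efficiency. Build a histogram for each length and fit its peaks. Because either copy of H2A can carry the acceptor, keep the near and far populations separate.

Then plot the peak positions, with their uncertainties, against linker length and use that as your calibration.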